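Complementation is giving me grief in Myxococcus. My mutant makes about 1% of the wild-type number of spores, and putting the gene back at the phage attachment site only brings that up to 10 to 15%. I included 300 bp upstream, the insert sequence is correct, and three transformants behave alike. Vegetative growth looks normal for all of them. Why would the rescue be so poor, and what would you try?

Most likely the gene is underexpressed during development. Three matching transformants point to the design or the mutant background, and I would consider these causes in order:

- The promoter may be incomplete or work poorly at that site. Myxococcus developmental genes often need enhancer sites further upstream, and some promoters are weaker at Mx8 attB. Try about 1 kb upstream, or the operon's promoter if the gene is internal.
- The mutation may be polar, especially if it is an insertion. Supply the downstream genes too, or make an in-frame deletion.
- The mutant may carry a second defect. Check motility and colony colour against the parent, and rebuild it if needed.

The quickest way to separate these is RT-qPCR on your gene and its downstream neighbour in wild type, mutant and complemented cells at about 0, 12 and 24 hours of development. A low target transcript implicates the construct, a low downstream transcript suggests polarity, and normal levels of both justify sequencing the genome.

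If the longer construct fails, restore the wild-type allele at the native locus. Full rescue there excludes a second mutation, though not polarity. Include wild type and mutant carrying empty vector in your next spore assay, since integration itself could lower the yield you should expect.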